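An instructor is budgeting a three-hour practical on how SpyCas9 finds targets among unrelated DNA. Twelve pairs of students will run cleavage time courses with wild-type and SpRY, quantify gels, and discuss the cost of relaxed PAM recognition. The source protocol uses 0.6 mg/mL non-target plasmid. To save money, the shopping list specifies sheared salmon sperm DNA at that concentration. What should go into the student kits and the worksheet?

**1. Would kits made from this list support the intended discussion?**

They are unlikely to. SpRY binds non-specific DNA more tightly and promiscuously than wild-type, making it more sensitive to background. At this dose it cuts slowly amid plasmid, but yields no detectable product amid salmon DNA. Students would have no SpRY rate to calculate. Wild-type can mislead them too: its fast phase slows a few-fold with either DNA, yet cleavage in salmon DNA can stop at roughly a fifth of the target. That fraction may shift with the class's guide, buffer and bottle of DNA.

**2. What should the instructor do before dispensing reagents?**

Using the class guide, run both enzymes without competitor, with 0.6 mg/mL plasmid and with 0.6 mg/mL of the purchased salmon DNA. Quench samples at 1 minute, 10 minutes and 2 hours. For each lane, divide product signal by product plus uncut signal, using a labeled target so that the competitor smear does not interfere.

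If the DNAs behave differently or a reaction shows nothing, dilution is a better first attempt than a longer session. Test each DNA separately at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Look for a dose that gives visible inhibition and measurable product from both enzymes within the time available.

**3. What should the worksheet ask students to calculate?**

Have them collect a fuller time course and plot the fraction of total target cut, without setting the last point to 100%. They should fit f(t) = A[1 − exp(−kt)] with A free, adding a second exponential if the points define one. The rate describes how quickly the curve levels off, and the amplitude describes how much gets cut. Print columns for competitor, dose, amplitude and rate, and pack salmon DNA at a dose that passes the rehearsal. If none passes, budget for plasmid.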